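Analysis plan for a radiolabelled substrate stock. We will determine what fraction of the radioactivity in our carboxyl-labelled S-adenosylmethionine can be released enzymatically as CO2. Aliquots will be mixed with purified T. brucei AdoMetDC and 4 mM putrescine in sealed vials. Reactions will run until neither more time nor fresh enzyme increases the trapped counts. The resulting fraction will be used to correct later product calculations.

The customary procedure combines enzyme, putrescine and substrate at once, which risks underestimating stimulation when initial rates are compared. This enzyme reportedly becomes fully active with putrescine after 2 h at 37°C, while its unstimulated activity is unaffected. Rate comparisons therefore call for preincubating both arms before adding substrate.

Our measurement, however, is an endpoint with completion confirmed. A slower start could delay the plateau, but its height is set by the amount of usable labelled substrate. Preincubation would make no difference to that quantity.

We will run triplicate reactions alongside enzyme-free blanks held for the same time. Parallel vials given extra time or fresh enzyme will establish completion. After acidification and trapping, we will count the traps and an equal aliquot of untreated stock, converting all counts to disintegrations per minute.

The releasable fraction equals trapped radioactivity minus the blank, divided by the product of input radioactivity and trapping efficiency. We will report its mean and standard deviation. All components will be mixed together at the outset, with no preincubation.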